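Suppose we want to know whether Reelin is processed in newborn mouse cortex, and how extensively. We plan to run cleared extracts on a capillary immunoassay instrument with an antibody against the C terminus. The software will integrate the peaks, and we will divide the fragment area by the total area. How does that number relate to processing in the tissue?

Start with a single cut, which makes one N-terminal and one C-terminal piece. For either piece:

Peak area = molecules cut × fraction remaining in the tissue × fraction extracted × signal per molecule.

The two pieces share only the first factor. A missing peak can therefore mean either that nothing was cut or that another factor is small. Likewise, fragment area over total area gives the fraction cut only if the other factors are known or match across forms.

Fly Slit shows that the distinction matters. Some embryo extracts readily reveal its N-terminal piece but rarely its C-terminal one. Laboratories disagree on both detectability and size, finding it near 40 or 80 kDa. For Reelin, this is grounds for testing our own extracts.

Since either piece proves a cut, reading both ends protects against overlooking one. Run aliquots with N-terminal and C-terminal antibodies, beside known cleaved Reelin and Reelin-deficient tissue. Examine the entire size range, because Reelin has several cleavage sites.

We will accept any specific fragment as evidence of processing and report peak ratios as relative signals in the extract.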